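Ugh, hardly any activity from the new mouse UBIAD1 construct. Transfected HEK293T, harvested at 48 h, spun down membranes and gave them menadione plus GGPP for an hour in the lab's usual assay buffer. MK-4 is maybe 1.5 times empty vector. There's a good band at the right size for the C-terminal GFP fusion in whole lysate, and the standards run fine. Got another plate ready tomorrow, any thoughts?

Check whether the usual buffer contains fresh reductant. UBIAD1 prenylates menadiol, so menadione has to be reduced first, and missing or old DTT is my best bet. Tomorrow I'd try 100 mM Tris at pH 8.5, 2 mM fresh DTT, about 10 µM each of menadione and GGPP, and 50 to 100 µg of membrane protein, with and without 1 mM MgCl₂, for an hour at 37 °C in the dark. Leave out detergent, which can inactivate the enzyme.

Check the usual buffer's magnesium too, since it can suppress MK-4 formation by human UBIAD1 in microsomes at low GGPP. Other preparations can benefit from it or prefer neutral pH, so if your mouse enzyme stays weak, try 0, 0.1, 1 and 10 mM MgCl₂ at pH 7 and 8.5.

If the buffer isn't the problem, these are next:

- The enzyme may not be in your pellet, since a lysate band only shows expression. A benchtop spin leaves many microsomes behind. Homogenise without detergent, clear at 1,000 g for 10 minutes, then pellet at 100,000 g for an hour. Blot equivalent shares of both pellets and the supernatant, without boiling, which can aggregate membrane proteins.
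- Transfection may be patchy. HEK293T cells have their own UBIAD1, so a few bright cells can give a good band but little gain over background. Check the GFP before harvesting, and optimise transfection if fewer than about half are green.
- The fusion may be poorly active, through either the tag or a cloning mutation. Sequence the whole insert and compare it with an untagged version.

Split tomorrow's material so that you test both cleared homogenate and membranes in the old and fresh buffers, alongside empty vector and a known active prep if you have one. Rescue by fresh buffer settles it, while activity only in the homogenate points to the spin. If the known prep also fails, replace the substrates, and if only yours fails, suspect the construct. Compare absolute MK-4 as well as fold change, because better buffer will lift the endogenous activity too.

As a fallback, give intact transfected and empty vector cells 1 µM menadione for 24 hours and extract them. They supply their own reductant and GGPP, so this tests the construct independently of your prep and buffer.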